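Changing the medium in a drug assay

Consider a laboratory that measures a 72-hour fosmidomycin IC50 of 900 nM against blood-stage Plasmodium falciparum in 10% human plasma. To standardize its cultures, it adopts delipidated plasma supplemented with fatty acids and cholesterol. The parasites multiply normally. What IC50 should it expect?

It should plan for roughly 300 nM. Whole plasma supplies lipid, probably geranylgeraniol, that parasites salvage for protein prenylation when their own synthesis is inhibited. Normal drug-free growth conceals this protection, and fatty acids and cholesterol cannot restore it. Because evidence for the threefold shift is limited, measure it directly. Split each donor's plasma, center the delipidated dilutions on 300 nM, run both portions together, and take the geometric mean of IC50(whole)/IC50(delipidated). Some salvage persists in both delipidated plasma and lipid-rich albumin medium, so neither is a prenol-free baseline.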